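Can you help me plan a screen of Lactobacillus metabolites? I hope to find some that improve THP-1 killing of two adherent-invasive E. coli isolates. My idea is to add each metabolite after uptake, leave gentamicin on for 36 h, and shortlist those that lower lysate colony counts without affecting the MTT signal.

Give washed wells two hours without antibiotic, then plate medium and lysate from each, including controls. Some adherent-invasive E. coli get out of THP-1 cells alive while metabolic readings stay normal, so your screen could reward exit. Compare the medium's percentage of the combined count.

For both isolates, count colonies from macrophage-free medium across two hours at 37 °C, because absorbance would miss the first doublings. Should either multiply, test whether a 20-minute window still captures release.

Shortlist metabolites that reduce lysate counts while release stays low and the monolayer stays intact.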